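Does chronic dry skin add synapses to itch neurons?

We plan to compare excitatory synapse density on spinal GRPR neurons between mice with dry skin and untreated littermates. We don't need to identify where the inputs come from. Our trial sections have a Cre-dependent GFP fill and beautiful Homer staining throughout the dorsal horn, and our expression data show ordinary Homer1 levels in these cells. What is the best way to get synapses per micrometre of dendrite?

Change the synaptic label before starting the cohort. Many excitatory synapses on mouse GRPR neurons have barely detectable Homer, even with strong staining all around them and normal Homer1 mRNA. Your densities would be too low, and a treatment that merely brightened faint puncta could appear to add synapses.

Inject both groups in the lumbar dorsal horn with a mixture of AAV9-hSyn-flex-PSD95-tagRFP and AAV8-CAG-flex-GFP, at about 5 × 10⁹ and 2.6 × 10⁸ genome copies respectively per 300 nl. Give tamoxifen on day four or five if your driver is CreERT2, and perfuse at around 18 days.

Working blind to treatment, trace separable dendrites carrying both labels. Count the red puncta within their spines and shafts, then divide by traced length. Stain a few sections for Homer to see how many tagged sites it misses.

Bear in mind that added PSD95 can itself change synapses and may not mark them all. Include GFP-only animals in each condition to compare spine density, and verify that the red puncta lie opposite glutamatergic boutons.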